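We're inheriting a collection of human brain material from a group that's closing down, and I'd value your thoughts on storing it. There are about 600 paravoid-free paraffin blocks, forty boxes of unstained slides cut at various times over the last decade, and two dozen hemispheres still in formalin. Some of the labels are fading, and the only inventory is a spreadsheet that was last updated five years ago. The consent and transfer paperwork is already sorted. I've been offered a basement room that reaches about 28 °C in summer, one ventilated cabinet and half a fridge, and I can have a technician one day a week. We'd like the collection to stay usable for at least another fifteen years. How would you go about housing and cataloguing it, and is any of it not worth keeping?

I'd prioritise the blocks, which should easily last fifteen years, and be selective about the slides and wet tissue.

1. Before the group leaves, photograph every label and collect their reports and code keys. Ask about suspected prion cases and segregate those.
2. Check the hemispheres next, since drying is irreversible. Replace leaking containers and cloudy or acidic fluid, using 10% neutral buffered formalin. Store them in the ventilated cabinet, checking its capacity and load rating, and inspect twice yearly.
3. Keep blocks in closed drawers off the basement floor. They tolerate 28 °C, but damp and pests do damage, so log conditions and aim for 30 to 50% humidity.
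4. Give everything a solvent-resistant barcode, retaining old numbers. Record donor, diagnosis, region, fixation, condition, location and consent reference in a backed-up database, working from the specimens themselves. Allow four to six months of technician Fridays or equivalent.
5. Reserve the fridge for irreplaceable slides, sealed with desiccant, and let boxes warm before opening.

Old slides with a surviving block are least worth keeping, because cut sections lose antigenicity. Compare a few with fresh cuts before culling. Years in formalin also impair immunostaining and nucleic acids, so block key regions from valuable hemispheres now. Offer surplus to a brain bank, and document disposal of unidentifiable material under your consent terms.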